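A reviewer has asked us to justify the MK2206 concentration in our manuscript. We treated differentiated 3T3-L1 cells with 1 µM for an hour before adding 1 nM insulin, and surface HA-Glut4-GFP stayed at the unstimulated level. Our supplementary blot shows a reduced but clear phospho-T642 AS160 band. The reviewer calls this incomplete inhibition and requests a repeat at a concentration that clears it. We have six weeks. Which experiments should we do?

Spend the time on a translocation titration and a genetic rescue. Your two observations are compatible, because MK2206 can eliminate Glut4 movement while leaving considerable T642 phosphorylation. Clearing the band would probably mean overdosing and would weaken your claim of specificity.

First, run vehicle and half-log doses from 0.01 to 10 µM, with basal and insulin-treated cells at each. Score background-corrected surface HA/GFP in roughly 50 unpermeabilized cells per condition, on at least three occasions. Report (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone), and identify the lowest dose below a predefined limit, say 10%.

Next, express inhibitor-resistant Akt2-W80A near endogenous levels. It should restore the normal insulin dose-response at your dose and have no effect without drug. That is your strongest answer, and the mutant's resistance is not established above 1 µM.

Tell the reviewer that evidence on this mismatch varies between groups, and verify it with matched lysates. Claim only that translocation is blocked, since some Akt signaling may continue.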